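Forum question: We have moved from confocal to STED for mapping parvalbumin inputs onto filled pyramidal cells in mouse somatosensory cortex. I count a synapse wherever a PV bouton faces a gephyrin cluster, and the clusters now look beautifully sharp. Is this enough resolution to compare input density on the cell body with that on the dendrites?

Best answer: Sharper images cannot recover synapses your rule excludes. Gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones, so you will shortchange the soma. Count PV boutons containing VGAT that face GABA-A receptor α1 on the filled cell, regardless of gephyrin. Those fractions rest on few animals, and α1 may miss synapses too. Measure false negatives separately for soma and dendrites, using synapses identified independently, ideally by electron microscopy.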